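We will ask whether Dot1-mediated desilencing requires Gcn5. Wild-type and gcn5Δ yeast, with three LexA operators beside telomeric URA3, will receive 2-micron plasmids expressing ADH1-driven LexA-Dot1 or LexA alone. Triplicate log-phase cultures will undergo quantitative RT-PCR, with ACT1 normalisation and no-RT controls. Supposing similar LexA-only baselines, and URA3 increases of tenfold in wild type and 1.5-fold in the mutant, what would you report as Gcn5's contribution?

I am comparing a tenfold response with a 1.5-fold one, so the question is whether anything besides a need for Gcn5 at the telomere could open that gap. LexA tethering was developed in yeast that make plenty of fusion protein, and it relies on the operators being similarly occupied in the strains compared. Gcn5 is a transcriptional coactivator, so could deleting it leave too little LexA-Dot1?

It could lower ADH1 promoter output or shift plasmid copy number, but I need to consider how far. The increase over baseline falls from 9 to 0.5, so a proportional response would require roughly eighteenfold less protein. Most genes change only modestly without Gcn5, and my rough expectation for ADH1 is twofold or less. A strong promoter on a multicopy plasmid should also supply a large excess of fusion over three tight-binding operators, making occupancy insensitive to such a drop. A steep threshold is conceivable, but the system is unlikely to be sitting near one. An anti-LexA blot would confirm this easily.

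I also wonder whether the mutant simply has less room to respond. If its telomere were already open, the LexA-only baseline would be high, and if silencing were much tighter, it would be low. The similar baselines argue against both. Nor is Gcn5 likely to be needed for nearly all URA3 transcription, since gcn5Δ cells routinely grow using URA3 as a marker. Any general shift in ACT1 largely cancels within each strain's ratio.

I would therefore report that Gcn5 is required for most of the desilencing by tethered Dot1: its deletion cuts induction from tenfold to 1.5-fold, a response about 6.7 times weaker. The remainder may be a small Gcn5-independent effect, if it is distinguishable from no change. I would describe this as a genetic requirement, without claiming that Dot1 recruits Gcn5 directly.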